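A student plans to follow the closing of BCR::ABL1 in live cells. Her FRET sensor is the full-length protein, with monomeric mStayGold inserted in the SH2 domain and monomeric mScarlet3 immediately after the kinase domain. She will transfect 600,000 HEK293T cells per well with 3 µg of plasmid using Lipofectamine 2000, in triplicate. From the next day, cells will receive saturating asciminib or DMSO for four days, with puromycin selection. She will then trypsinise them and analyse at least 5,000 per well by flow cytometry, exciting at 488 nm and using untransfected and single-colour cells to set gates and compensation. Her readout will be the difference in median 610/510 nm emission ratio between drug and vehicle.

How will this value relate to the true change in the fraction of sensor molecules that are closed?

A sensor molecule alternates between open and closed states. Asciminib binding favours SH2 docking against the kinase C-lobe, which should bring the fluorophores closer. Over four days, most fluorophores mature and newly made molecules encounter drug.

The molecule also meets neighbours, because BCR oligomerises. To dominate the response, their fluorophores would have to approach within roughly 5–8 nm in a drug-dependent way. Long, flexible BCR segments separate the oligomerisation domain from the labels, whereas each donor has its own acceptor tethered nearby. Transfer between molecules is therefore probably a minor background.

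At harvest, the molecule experiences washing, trypsinisation and a wait, possibly without external drug. It could reopen if asciminib escaped. However, tight binding, residual intracellular drug and rebinding after a saturating dose should limit losses during prompt handling. A long wait could shrink the response, so keeping asciminib in the harvest solutions is sensible.

At the laser, even an open molecule produces red signal through residual transfer, donor spillover and direct acceptor excitation. With the labels in fixed proportion, this background largely cancels between conditions, although molecules with immature acceptors dilute the response.

The difference should therefore be positive and, for modest changes in transfer efficiency, roughly proportional to the increase in the closed fraction in a typical cell. It will not numerically equal that increase, because the scale depends on the two states' transfer efficiencies, maturation and detector settings. An absolute fraction would require open and closed reference constructs.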